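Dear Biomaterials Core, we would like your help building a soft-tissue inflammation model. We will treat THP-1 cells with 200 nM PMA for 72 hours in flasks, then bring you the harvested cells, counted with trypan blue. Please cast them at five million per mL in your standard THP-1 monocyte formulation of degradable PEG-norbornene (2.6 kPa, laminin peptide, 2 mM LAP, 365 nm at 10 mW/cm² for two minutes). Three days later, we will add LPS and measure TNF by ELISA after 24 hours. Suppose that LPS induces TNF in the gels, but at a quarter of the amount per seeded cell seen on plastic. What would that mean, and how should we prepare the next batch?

The tempting interpretation is that a soft, three-dimensional matrix restrains macrophage activation. It rests on the denominator, since TNF per seeded cell reflects responsiveness only if similar fractions of cells remain alive in both formats. Trypan blue establishes membrane integrity before casting, three days before the measurement that matters.

Transport is a weaker explanation. A dilute PEG network binds little protein, and although it slows LPS aggregates and TNF trimers, 24 hours allows considerable exchange in a small gel. Some loss is possible, but I would not assign it the whole fourfold gap. Oxygen should likewise be adequate at this density in a gel of ordinary thickness, and 1.2 J/cm² at 365 nm is a routine light dose.

The weak assumption is that a formulation established for monocytes suits these cells. After 72 hours in 200 nM PMA, they are strongly adherent, largely nondividing and altered in their handling of oxidants. They must be detached, then immediately exposed to radical polymerization and confined with only a laminin peptide for attachment. Suspension monocytes avoid the detachment injury and can replace losses by dividing. Differentiated cells could exclude dye at delivery, die over the next day and never be replaced. Replating the plastic controls would match the harvest, but not the added stress of encapsulation.

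Successful induction does not answer this objection. A quarter of the cells responding normally would produce exactly the stated result, with the dead cells still visible in the gel.

The result would not establish matrix-driven suppression. Cell loss after encapsulation is my leading explanation, held with moderate confidence, though laboratories report mixed results on how well previously differentiated THP-1 cells survive in such gels. For the next batch, cast undifferentiated THP-1 cells in the standard formulation, then differentiate with PMA in the gel and rest three days, matching that schedule on plastic. Normalize TNF to live cells counted in parallel gels and wells when LPS is added.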